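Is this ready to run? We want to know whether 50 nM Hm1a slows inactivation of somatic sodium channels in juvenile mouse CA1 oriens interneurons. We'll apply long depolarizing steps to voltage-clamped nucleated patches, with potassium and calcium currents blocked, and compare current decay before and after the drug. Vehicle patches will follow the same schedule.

Gating can drift after excision, but your vehicle patches account for that.

Long steps at the soma do recall a way of missing this drug. A stimulus that skips an amplifier can hide a change in gain, which is probably why spike counts in intact neurons can stay flat. In those cells, one detects Hm1a with unchanging synaptic shocks set for about 50% firing.

That problem requires cellular processing between the channels and the readout. Your patches have no dendrites to bypass and, under clamp, no spikes to count. You record the current of the very channels you're asking about.

Go ahead with the steps, subtract leak as usual, and compare the change in decay between drug and vehicle.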